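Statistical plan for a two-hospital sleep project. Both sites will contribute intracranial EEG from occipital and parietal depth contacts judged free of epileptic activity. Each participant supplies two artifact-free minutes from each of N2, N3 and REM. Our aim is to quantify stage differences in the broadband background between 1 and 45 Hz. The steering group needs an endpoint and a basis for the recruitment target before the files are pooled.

A quick straight-line analysis would rank N3 above N2 above REM and attribute this to the decay exponent, when it largely reflects a moving spectral bend. Recruiting for an exponent difference, whether borrowed from broadband or 30–45 Hz slopes, would target an effect that nearly vanishes once the bend is fitted.

Our primary endpoint is consequently knee frequency, k^(1/χ), estimated from log10 P(f) = b − log10(k + f^χ) with oscillatory peaks included. We hypothesize a distinctly lower knee in N3 and practically unchanged χ throughout sleep.

Recruitment will rest on the N3 knee contrasts. Their standardized size may be roughly 2 across regions, but we will budget for considerably less across participants. Because prior evidence is slim, stability of χ will face an equivalence test with limits agreed before pooling.

Analysts will view every stage's log-log spectrum, compare BIC with and without k, flag knees beyond the fitted band, and estimate the slope between 1 Hz and the knee. The report will show both exponents beside the primary endpoint.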